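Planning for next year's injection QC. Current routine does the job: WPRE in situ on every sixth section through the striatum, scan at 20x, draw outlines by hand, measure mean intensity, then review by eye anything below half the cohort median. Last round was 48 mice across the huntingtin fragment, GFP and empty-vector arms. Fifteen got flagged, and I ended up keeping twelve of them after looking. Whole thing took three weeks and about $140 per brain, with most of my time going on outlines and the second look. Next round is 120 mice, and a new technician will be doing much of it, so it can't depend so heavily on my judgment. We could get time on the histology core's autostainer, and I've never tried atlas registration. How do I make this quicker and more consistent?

First check whether those fifteen flags were mostly empty-vector mice. Without an open reading frame, WPRE signal tends to be weak and punctate rather than cell-filling, probably from nuclear retention or faster RNA decay, so a pooled median can fail good injections.

1. Score striatal coverage and off-target spread instead of mean intensity. Divide the striatal territory containing labeled cells by total striatal area. Avoid positive-pixel area, which depends on cell filling.
2. Use the autostainer, balancing arms across runs and including a reference section for each vector.
3. Replace outlining with ABBA registration to the Allen atlas and QuPath measurement, thresholded against uninjected tissue to catch isolated puncta. Allow a few days to learn it, and have the technician check the overlays.
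4. Validate on your 48 existing brains, and see whether every twelfth section gives the same calls, which would halve the staining.
5. Fix the pass/fail rules beforehand, with example images, and review only borderline cases, blind to outcome. Faint empty-vector puncta throughout the striatum should pass.

If empty-vector signal is too faint for coverage, score needle placement in all arms.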